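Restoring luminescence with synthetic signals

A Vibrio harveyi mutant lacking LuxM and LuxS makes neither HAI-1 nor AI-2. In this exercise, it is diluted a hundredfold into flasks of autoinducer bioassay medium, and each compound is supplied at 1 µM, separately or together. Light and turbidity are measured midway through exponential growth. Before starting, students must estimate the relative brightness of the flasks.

Begin with the signals that will be present at sampling. The mutant can still make CAI-1, but this accumulates mostly around stationary phase. A young culture given HAI-1 therefore has essentially one signal, like the dark luxS cqsA mutant.

Estimate its light at about three orders of magnitude below that of the AI-2 flask. Assigning each compound a moderate partial response fails because the receptors share a relay. Those without ligand continue to phosphorylate it, holding LuxR down even when HAI-1 is plentiful. The mixture should be at least as bright as AI-2 alone.

To show that HAI-1 is active, add 0.1 µM of the D-isomer to 0.1 µM AI-2 and look for an approximate doubling in blank-corrected light per unit of optical density.

Published results are mixed, so confirm these proportions in your own culture, and measure again after 14–16 hours. By then HAI-1 may induce strongly, possibly with help from endogenous CAI-1, and the early ratio no longer applies.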